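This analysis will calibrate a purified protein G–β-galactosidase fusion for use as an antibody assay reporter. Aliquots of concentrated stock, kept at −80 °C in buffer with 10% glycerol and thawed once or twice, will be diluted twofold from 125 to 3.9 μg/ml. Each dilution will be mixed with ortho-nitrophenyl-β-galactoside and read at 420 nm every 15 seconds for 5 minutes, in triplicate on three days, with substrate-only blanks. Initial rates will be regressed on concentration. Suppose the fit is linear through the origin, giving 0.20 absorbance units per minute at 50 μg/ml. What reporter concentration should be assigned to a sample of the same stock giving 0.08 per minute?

I start with the slope, which is 0.20 divided by 50, or 0.004 absorbance units per minute for each μg/ml. A rate of 0.08 falls comfortably inside the calibrated range, so I only need to ask whether the sample and standards could have different activity per microgram.

Freezing and thawing could inactivate some β-galactosidase, and the stock may never have been fully active. However, any loss shared by standards and sample is already built into the slope, because they come from the same stock. Only a difference between aliquots matters. One extra thaw would have to destroy about a fifth of the activity to shift the result by 4 to 5 μg/ml. For concentrated protein kept at −80 °C with glycerol, I would expect considerably less, and a large difference would show up as disagreement among the three days.

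I also wonder about the ends of the dilution series. The highest standard would give 0.5 per minute, reaching about 2.5 absorbance units in five minutes, where the reader may lose linearity. Readings every 15 seconds leave plenty of early points for an initial rate, though. At the low end, adsorption to plastic or dissociation of the tetramer could reduce activity, but either would bend the line or displace its intercept if it were substantial. The linear fit through the origin argues against these effects, and the sample sits well away from both extremes, with a total change of only about 0.4 over the run.

I would assign 0.08 divided by 0.004, which is 20 μg/ml of reporter, using the blank-corrected rate under the same assay conditions. That concentration is on the same basis as the standard dilutions, and should be multiplied by any additional dilution made to the sample beforehand.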